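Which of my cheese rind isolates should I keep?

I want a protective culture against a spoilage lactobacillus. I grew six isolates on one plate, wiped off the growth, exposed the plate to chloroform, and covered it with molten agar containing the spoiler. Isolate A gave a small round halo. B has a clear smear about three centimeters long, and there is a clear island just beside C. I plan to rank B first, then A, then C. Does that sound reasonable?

That ranking could exaggerate B's strength and reward C for something it never made. Some antimicrobial peptides barely enter agar, and pouring seems to wash them across its surface. The smear and island could both be real inhibition from one culture, with their reach set by the flow.

Give each of the six isolates its own plate, and include a plate with no isolate. Outline the growth before wiping it off, and pour duplicates from opposite marked edges. Keep any culture whose plates repeatedly show clearing, whatever its outline. Evidence for this movement is limited and comes from Bacteroides, so check it in your organisms: smears should turn with the pour, and the blank lawn should be intact. Similar holes in the blank would point to a bad overlay.

Leave ranking until you have preparations of the active material. Then place about 5 µl of each serial dilution on solidified seeded agar, alongside solvent alone, and compare the greatest dilutions that still inhibit.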